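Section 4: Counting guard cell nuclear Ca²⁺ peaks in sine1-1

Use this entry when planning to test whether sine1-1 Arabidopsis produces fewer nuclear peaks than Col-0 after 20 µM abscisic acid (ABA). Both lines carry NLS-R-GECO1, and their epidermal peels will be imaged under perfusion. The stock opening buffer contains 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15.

1. Make the baseline buffer without CaCl₂, keeping everything else unchanged. With the stock's 20 µM, nuclei in both lines fluctuate before ABA, confounding peak counts.
2. Use complete stock for the 3 h opening under constant light, because the omission is needed only once you record.
3. Mount the peel and record 5 min in baseline buffer. This largely prevents background activity without a chelator.
4. Apply ABA, after which fluctuations still appear. Count peaks in (F − F₀)/F₀, taking F₀ as the mean of that quiet baseline.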